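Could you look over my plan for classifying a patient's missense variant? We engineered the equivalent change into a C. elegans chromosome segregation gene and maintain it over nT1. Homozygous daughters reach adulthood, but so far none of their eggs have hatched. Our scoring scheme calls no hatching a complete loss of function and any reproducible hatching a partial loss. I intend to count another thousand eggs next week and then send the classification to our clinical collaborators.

Sending that classification could label a partial defect as complete. A parent's balancer can influence apparent viability in offspring that have lost it, and another thousand eggs would share that history. This is known only for a few double mutants, so test your variant directly. Spend the week starting to cross it away from nT1, then self unbalanced heterozygotes, single their daughters, score hatching and genotype each mother afterward. A second zero supports your call. If larvae appear, report both routes. Until then, describe the result as nT1-derived and possibly balancer-dependent.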